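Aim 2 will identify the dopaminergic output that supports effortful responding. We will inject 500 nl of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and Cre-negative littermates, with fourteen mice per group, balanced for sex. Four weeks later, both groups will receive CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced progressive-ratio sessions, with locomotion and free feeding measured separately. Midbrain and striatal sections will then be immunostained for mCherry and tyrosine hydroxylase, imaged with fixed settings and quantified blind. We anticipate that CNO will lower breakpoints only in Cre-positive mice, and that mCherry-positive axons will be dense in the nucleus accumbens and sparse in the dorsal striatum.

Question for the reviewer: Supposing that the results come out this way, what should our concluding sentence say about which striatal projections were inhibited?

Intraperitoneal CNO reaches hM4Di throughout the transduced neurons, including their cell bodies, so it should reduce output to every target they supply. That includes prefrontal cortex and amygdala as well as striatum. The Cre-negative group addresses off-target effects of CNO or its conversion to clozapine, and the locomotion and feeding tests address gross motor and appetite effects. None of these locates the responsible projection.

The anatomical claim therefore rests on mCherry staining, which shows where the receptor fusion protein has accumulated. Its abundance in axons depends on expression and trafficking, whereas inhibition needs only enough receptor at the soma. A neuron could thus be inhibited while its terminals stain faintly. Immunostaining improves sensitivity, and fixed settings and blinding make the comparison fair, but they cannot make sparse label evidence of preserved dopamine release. What would you see if these neurons innervated both territories substantially, but the receptor accumulated poorly in their dorsal branches? You would see exactly the pattern you anticipate. That possibility is realistic, since 500 nl could reach the adjacent substantia nigra, and successful transport into one set of axons does not establish equal transport into another. The contrast therefore cannot establish even that the inhibited neurons project predominantly to the accumbens. Mapping their reach would take an unfused reporter that fills axons, delivered under matched conditions and labeling a similar population of cell bodies.

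I would report where the receptor was detected and leave the range of inhibited projections open: “Activating hM4Di in ventral midbrain TH-Cre neurons lowered breakpoints, and although receptor immunoreactivity was dense in the accumbens and sparse in the dorsal striatum, projections to both regions and to other targets may have been inhibited, because systemic CNO acts at cell bodies and the fusion protein may not reveal all their axons.”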